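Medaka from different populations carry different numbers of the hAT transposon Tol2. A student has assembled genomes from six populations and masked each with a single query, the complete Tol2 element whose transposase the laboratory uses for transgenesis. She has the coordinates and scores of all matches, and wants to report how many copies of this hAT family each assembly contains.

Each insertion produces one or more matches, and each match inherits its query's label. After fragments are merged, the reported hAT count is therefore N = Σ nᵢ, where nᵢ counts the insertions of each family labelled hAT. A wrong label adds its whole term in error, which is why families of uncertain identity need their catalytic domains checked.

Here the sum has one term, and it belongs to Tol2, whose working transposase is an established hAT enzyme. No term can be misassigned. She should filter and merge the matches as usual, then report the number of loci directly.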